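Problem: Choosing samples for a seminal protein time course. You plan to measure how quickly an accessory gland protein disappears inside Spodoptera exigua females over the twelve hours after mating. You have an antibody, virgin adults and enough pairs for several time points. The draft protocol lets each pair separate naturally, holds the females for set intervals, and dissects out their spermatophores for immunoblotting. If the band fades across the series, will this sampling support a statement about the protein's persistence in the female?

Assessment: Yes, it will. Dissection causes trouble when you want to know whether processing needs the female's continued presence, because the spermatophore has formed against her tissues and secretions. For that question, you remove her five minutes into copulation and let the S. exigua male complete his spermatophore outside her. Here, however, time spent in the female is the very thing being measured. A spermatophore finished externally would miss those hours entirely.

Action: Record when each pair couples, and allow mating to end by itself. Dissect females at the planned intervals and freeze the spermatophores promptly. Keep the timing consistent within each group, since cleavage progresses with time. Extract all samples in the same way, and blot them alongside virgin male accessory glands to show the protein before transfer.

Interpretation: A fading band describes the protein's fate within her, without identifying which sex supplied the enzyme. PBP4, for example, is cleaved even in spermatophores completed outside the female. Your aim doesn't depend on that attribution, so run the dissection series as drafted.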